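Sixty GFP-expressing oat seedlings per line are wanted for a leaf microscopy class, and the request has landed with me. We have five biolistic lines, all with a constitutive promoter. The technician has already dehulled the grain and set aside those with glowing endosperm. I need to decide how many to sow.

First I must germinate embryo halves from each line's bright grains and measure the fraction of seedlings whose leaves glow. Sixty divided by that fraction gives my sowing number, before germination losses. Sorting alone won't do, because an embryo can inherit the insert without expressing it, even when the endosperm segregates neatly 3:1. In bombarded wheat the shortfall averages around a tenth and is total in occasional events. I can't assume that rate for oats, so I'll test all five lines, drop any that stay dark, and choose the class plants by their leaves.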